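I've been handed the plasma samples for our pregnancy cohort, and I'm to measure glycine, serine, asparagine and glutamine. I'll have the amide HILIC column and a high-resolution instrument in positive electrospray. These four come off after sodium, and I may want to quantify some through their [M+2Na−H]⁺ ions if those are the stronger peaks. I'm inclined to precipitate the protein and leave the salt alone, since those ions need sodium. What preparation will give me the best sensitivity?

Leaving the salt in to protect those ions would cost me signal. Cation-exchange cleanup takes the sodium cluster down more than tenfold, yet most amino acids eluting after sodium end up with larger [M+2Na−H]⁺ areas. The likely reason is that easing suppression matters more than losing sodium.

So I'll precipitate 100 µL of plasma with 300 µL of cold acetonitrile and spin it. The supernatant goes through a 30 mg Oasis MCX cartridge conditioned with methanol and water, and I must save the flow-through. I'll elute with 500 µL of methanol, then 500 µL of 1:1 methanol:water, each containing 0.0125% ammonium hydroxide. I'll dry the three fractions together and redissolve them in 100 µL of 90% acetonitrile. An extraction blank will reveal cartridge plasticizers.

Adduct responses can saturate, so before quantifying I'll require five of eight spiked levels to fall within ±15% of nominal.

My measure of sodium removal will be m/z 226.95. I'll compare absolute protonated and adduct areas separately against a precipitated-only pool, and when my four targets gain, the cohort gets the cleanup.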